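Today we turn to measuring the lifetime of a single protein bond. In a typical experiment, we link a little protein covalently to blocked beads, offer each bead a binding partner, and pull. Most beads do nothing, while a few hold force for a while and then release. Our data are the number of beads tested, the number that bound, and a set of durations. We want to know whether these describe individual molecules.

Each duration ends when something in the loaded chain gives way. For a covalently anchored protein, that is normally the bond we care about, and the protein remains to bind again. But a molecule merely stuck to the blocking layer can leave the bead altogether. This probably explains why some beads bind exactly once. Their rupture rate would be the sum of the bond and anchor failure rates.

Imagine that such beads were as common as good beads giving fifty events apiece. They would supply only about 2% of your events, yet counting every binder would double your active fraction.

Therefore, watch long enough to see rebinding, and demand two separate loaded events before you count a bead as active or keep its durations. Report the one-off beads and retain them in the total. Because their frequency is not established, measure it on beads that lack the coupling ligand but receive the full fusion protein and identical handling. Protein-free and tag-only beads cannot do that job. If ligand-free beads pass, strengthen the washing or the criterion. All this assumes that your molecule survives pulling and rebinds observably.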